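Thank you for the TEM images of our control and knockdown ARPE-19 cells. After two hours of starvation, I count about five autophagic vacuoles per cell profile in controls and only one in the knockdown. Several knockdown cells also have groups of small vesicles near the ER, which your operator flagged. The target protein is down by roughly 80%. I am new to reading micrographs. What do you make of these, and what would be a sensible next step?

My best reading is that the knockdown impairs autophagosome formation, at either initiation or membrane expansion. A fivefold drop fits that, whereas a block in lysosomal fusion or degradation usually makes autophagic vacuoles accumulate. The few remaining could reflect the residual 20% of protein.

The small vesicles are interesting because autophagosomes form beside the ER, so they could be stalled precursors, such as ATG9A vesicles. However, normal ER exit sites and cross-cut tubules look very similar, and shape alone cannot identify them.

I would proceed in this order:

1. Firm up the counts. Score 20 to 30 randomly chosen profiles per condition blind, normalized to cytoplasmic area, ideally in each of three experiments. Count vesicle clusters in both groups too. Autophagosomes have two membranes, often separated by a pale cleft, around normal-looking cytoplasm, while autolysosomes usually have one around darker, degraded material. Exclude empty vacuoles and swollen mitochondria (look for cristae), and go through your first few images with the operator.

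2. Make an LC3 flux blot your next experiment. Compare fed and two-hour-starved cells, each with and without 100 nM bafilomycin A1 for those two hours. Use a 15% gel and PVDF, and probe for LC3B and p62. Less LC3-II accumulation with bafilomycin in the knockdown supports reduced formation. Equal or greater accumulation suggests faster clearance, a sampling effect in the TEM, or an assembly defect that spares LC3 lipidation.

3. Narrow down the block by immunofluorescence. Accumulating WIPI2 puncta after starvation suggest stalling after initiation. Fewer puncta may mean an initiation defect, but protein on tiny stalled membranes can also look diffuse. If puncta fall, blot total, soluble and membrane fractions of identically treated cells for WIPI2 and ATG12-ATG5, with fraction markers. Loss from membranes with steady totals supports impaired recruitment. Retention suggests a later block, though it does not identify the membrane. Staining for ATG9A and SEC31A helps distinguish precursor clusters from ER exit sites.

4. Confirm specificity with a second, independent knockdown sequence or an RNAi-resistant rescue construct.

If the clusters prove enriched in the knockdown, correlative light and electron microscopy or immunogold labeling could identify them, though either would need fresh samples. Keep your existing resin blocks, since further sections are the cheapest way to increase your cell numbers.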